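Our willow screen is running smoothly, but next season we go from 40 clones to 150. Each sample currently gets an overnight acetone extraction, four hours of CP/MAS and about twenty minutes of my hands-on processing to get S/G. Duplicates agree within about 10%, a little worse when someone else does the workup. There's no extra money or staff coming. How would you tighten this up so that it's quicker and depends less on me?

Script the processing first, since it would cost you 50 hours and probably explains the operator differences.

1. Automate phasing, baseline correction and fitting with only amplitudes free. Validate on this year's spectra, then review only flagged fits. If you currently subtract a softwood spectrum, which can remove S signal, fitting may give higher, more widely spread ratios. That isn't universal, so check a few by HSQC.

2. Extract in batches using labelled filter bags and a one-page protocol.

3. Try two-hour acquisitions on ten samples. Signal-to-noise falls about 30%, so switch only if duplicates and rankings hold.

4. Include one control willow per batch and duplicate every tenth sample.

CP/MAS compresses S/G differences because some S signal overlaps G, so keep spare wood and confirm finalists' rankings by thioacidolysis when you can. If you already have access to pyrolysis GC/MS, it could replace the NMR at about an hour per sample.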